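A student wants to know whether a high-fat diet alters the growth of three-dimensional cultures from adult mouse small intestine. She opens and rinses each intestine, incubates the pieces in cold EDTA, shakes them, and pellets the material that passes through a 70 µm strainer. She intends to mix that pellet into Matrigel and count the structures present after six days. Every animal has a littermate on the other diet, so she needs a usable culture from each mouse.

She should embed the pellet directly in ordinary Matrigel domes, as she intends.

**1. Why is direct embedding suitable for this pellet?**

Shaking after EDTA releases crypts, whose active stem cells grow readily when surrounded by gel and supplied with growth factors. Seeding becomes a problem with a different preparation, the collagenase/dispase digest of the adult wall left after crypt release. That material often fails to give fetal-like spheroids unless it first attaches to set gel for an hour in liquid medium and is covered afterwards. She is culturing the EDTA fraction, so she has no need for that step.

**2. How should she set up the cultures?**

She should wash the crypts in cold basal medium, count them under the microscope, and pellet the number required. She then resuspends them in Matrigel on ice, aiming for the same density for every mouse, for example 200 crypts per 50 µL. She places 50 µL domes in a warmed 24-well plate, with at least three wells per animal, and lets them set at 37°C for about 15 minutes. Each well receives 500 µL of EGF/Noggin/R-spondin medium and is kept at 37°C in 5% CO2. She replaces the medium every two to three days. R-spondin must stay in throughout, because crypt-derived organoids depend on it.

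**3. How should she measure and interpret growth?**

She should count the crypts actually present in each dome after plating, then count living organoids on day six without knowing the diet. Dividing the second count by the first gives the forming efficiency. She averages the wells for each mouse and compares diets within littermate pairs, processing both members of a pair together. Nearly every mouse should give a culture. If one does not, she should check crypt integrity, handling time and the activity of the medium before attributing the failure to diet.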